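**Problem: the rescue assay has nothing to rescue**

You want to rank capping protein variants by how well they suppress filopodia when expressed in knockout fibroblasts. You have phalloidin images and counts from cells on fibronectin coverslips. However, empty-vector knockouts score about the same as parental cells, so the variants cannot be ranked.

The usual first move is to count more cells, but that cannot reveal filopodia that never formed. Fibronectin can suppress the excess in these knockouts, which build stress fibers and enlarged adhesions there.

Replate parental and knockout cells on plain glass and poly-L-lysine alongside fibronectin, leaving serum unchanged. Calculate knockout minus parental counts for each coating, as the size of the gap is not established. Verify outward growth by time-lapse imaging. Then rank the variants on a surface with a reproducible gap, and name that surface with the ranking.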